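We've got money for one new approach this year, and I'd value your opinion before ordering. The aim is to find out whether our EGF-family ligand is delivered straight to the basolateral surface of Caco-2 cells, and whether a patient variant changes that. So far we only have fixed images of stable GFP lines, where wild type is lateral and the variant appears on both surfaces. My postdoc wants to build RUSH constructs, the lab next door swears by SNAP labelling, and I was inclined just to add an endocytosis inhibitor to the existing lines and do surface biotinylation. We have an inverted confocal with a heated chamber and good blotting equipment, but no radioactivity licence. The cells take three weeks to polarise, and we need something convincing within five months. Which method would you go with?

I'd go with RUSH. Your question is where the ligand arrives first, and a synchronised wave shows that most directly. An endocytosis inhibitor leaves the existing surface pool in place and can disturb sorting itself. SNAP block-and-chase is better for turnover or avoiding ER retention, but gives a weaker, less synchronous wave.

Put the SBP and GFP tags in the ectodomain, downstream of any propeptide cleavage site, and make lentiviral pools of wild type and variant. Release with 40 µM biotin and sample filters at 0, 20, 40, 60, 90 and 120 minutes.

Read out arrival by cold apical or basolateral anti-GFP staining, backed by side-specific biotinylation. Use NeutrAvidin for pull-downs, since SBP binds streptavidin. Include anti-GFP in the apical medium during one chase to catch transient visits, and blot both media for shed ligand. Basolateral arrival without apical antibody uptake supports direct delivery, while the variant's timing should distinguish missorting from later redistribution.

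Allow six weeks for constructs and pools, three for polarisation and the rest for three repeats, seeding filters weekly. Test retention and release in unpolarised cells first. Biotin in serum can cause leakage over three weeks, so add avidin during culture or make expression inducible. If retention still fails by week six, switch to SNAP.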